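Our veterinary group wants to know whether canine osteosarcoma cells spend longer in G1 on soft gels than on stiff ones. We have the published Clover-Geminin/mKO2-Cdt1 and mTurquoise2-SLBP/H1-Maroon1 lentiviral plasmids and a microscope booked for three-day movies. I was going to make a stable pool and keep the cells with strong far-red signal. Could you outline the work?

I would remove H1-Maroon1 first. Stable lentiviral expression of this histone fusion can slow human U2OS cells, so selecting strong expressers could distort your timings. The evidence is thin and may not extend to dog cells, but the marker only shows mitotic condensation. The other three resolve G1, S and G2.

1. Confirm the sites on your map, excise the fusion with EcoRI, gel-purify and religate the backbone, and sequence the junction.
2. Since the remaining colors oscillate, insert SV40-driven resistance cassettes at MluI, using neomycin for the SLBP vector and hygromycin for its partner.
3. Package separately, transduce with both, and select for four to seven days at doses from your own kill curves.
4. At least 48 hours after splitting, sort along the cycling path on a Geminin versus SLBP plot. Reject Geminin-low cells brightest for both Cdt1 and SLBP, which are often quiescent or senescent.

Before using the gels, check the gates against DNA content and growth against parental cells. If you later need a chromatin marker, compare lines with and without it.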